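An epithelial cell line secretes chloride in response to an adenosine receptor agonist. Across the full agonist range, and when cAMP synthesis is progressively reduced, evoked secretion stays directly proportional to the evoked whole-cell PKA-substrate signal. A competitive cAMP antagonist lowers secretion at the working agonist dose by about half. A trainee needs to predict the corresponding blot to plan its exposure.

**1. When would secretion be a poor guide to phosphorylation?**

It would mislead if it had more reserve than the blot, for instance if one small, saturated PKA pool were enough to drive it fully. Bulk phosphorylation could then decline under an inhibitor while secretion held steady.

**2. Does that concern apply to this line?**

It does not. Secretion follows phosphorylation proportionally, both as stimulation rises and as cAMP production is cut. There is no range in which the bands change while secretion sits at a ceiling. The ordinary inference from one measurement to the other is reasonable here.

**3. What should the trainee predict and do?**

The trainee should expect about half of the evoked phosphorylation to remain. That means half of the increase over basal, so total lane intensity will fall by less than half. They should load basal and stimulated samples with and without antagonist, choose an exposure in the linear range, and report inhibition as one minus the ratio of the inhibited increase to the control increase.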